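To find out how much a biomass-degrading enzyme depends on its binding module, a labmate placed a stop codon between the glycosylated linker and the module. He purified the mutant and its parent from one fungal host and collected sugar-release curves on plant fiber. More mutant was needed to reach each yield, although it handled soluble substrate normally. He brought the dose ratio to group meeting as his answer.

His ratio combines losing the module with leaving an exposed glycosylated tail. Such a tail can be a burden on fiber even when soluble-substrate activity looks healthy, so the module may be getting severalfold too much credit. This has not been seen consistently across labs, and only a direct comparison will settle it for his enzyme.

He should make a second truncation in that host, removing the linker as well. The stop belongs a few residues downstream of the last catalytic helix, as judged from a structural model, because trimming into the fold can weaken it. He should then measure melting temperatures and choose an assay temperature comfortably beneath all three.

Next, he should vary each protein's molar dose at least a hundredfold and read off the doses needed for several shared yields at one time point, with error estimates. The linker-free dose divided by the parent dose measures what module and linker provide together. The tailed dose divided by the linker-free dose measures the tail's effect. If that is clearly above one, he should present both and headline the former.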